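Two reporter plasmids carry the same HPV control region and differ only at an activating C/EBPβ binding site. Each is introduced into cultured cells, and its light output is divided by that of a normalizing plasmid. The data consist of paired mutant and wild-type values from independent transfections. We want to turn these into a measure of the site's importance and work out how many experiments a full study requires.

A hasty result would treat the mutant/wild-type ratio as a property of the DNA alone, and read a value near 1 as an unimportant site.

As a simple model, let mutant output be B and wild-type output be B(1 + ac), where a is the site's potential contribution and c is the host's ability to use it. The ratio is R = 1/(1 + ac). With a = 3 and c = 1, R is 0.25, about what HPV18 and HPV33 reporters give in HeLa. With c near zero, R approaches 1 whatever a is. Expect this in C33A, possibly because it is deficient in the SWI/SNF ATPases BRM and BRG1.

It follows that c must be established first. Examine coactivator expression and the ratio of activating LAP to inhibitory LIP. Then pilot both plasmids in the intended host, HeLa and, if possible, primary keratinocytes. Include a known activating-site mutant, which tests c directly. Overexpressed LAP cannot do so, since it might raise B, and repressive sites can operate without c.

Output also depends on dose. Titrate 25 to 200 ng per well in 96-well plates with fixed normalizer, and estimate R within each host as the ratio of areas under the normalized curves.

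If log2 R has pilot standard deviation s, its mean has standard error s/√n. Detecting a log2 effect d with 80% power at two-sided 5% requires d to span about 2.8 standard errors. Squaring and allowing for small samples gives n ≈ 8(s/d)² + 2 for each host. As c vanishes, so does the true effect, and no n suffices. In that case, test whether the 90% confidence interval falls within a predefined equivalence margin.

A failed mutation also gives R near 1. Exclude this by showing lost binding in vitro and reduced activity in responsive cells.

Support is limited to transient reporters, the SWI/SNF explanation is untested, and laboratories' findings conflict, so measure R in your own stocks.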